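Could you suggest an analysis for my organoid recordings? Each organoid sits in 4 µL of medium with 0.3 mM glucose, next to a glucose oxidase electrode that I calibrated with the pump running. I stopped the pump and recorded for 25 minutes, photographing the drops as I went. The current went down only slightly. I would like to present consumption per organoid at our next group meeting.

Dividing those currents by your slope could make hungry organoids look nearly inactive. The sensor reads hydrogen peroxide from the oxidase, and stagnant drops can retain enough to mask falling glucose. Not every rig does this, so here is my plan.

First, rerun your conditions with organoid-free drops and an enzyme-free hydrogel electrode in every drop. Keep the simple conversion if that electrode contributes little and the blanks read accurately, allowing for evaporation.

If peroxide is considerable, treat it as a second species. Extend the recordings to several hours, calibrating before and afterward. Separately, stop flow on peroxide solution to find its clearance rate, kP.

Multiply background-subtracted current by V/V0, the fraction of volume remaining, and fit a·exp(−kP·t) + c·exp(−kt). Here k is the total glucose depletion constant. Subtract the enzyme's part, roughly S/(F·V0) for slope S and Faraday's constant F. Multiply the remainder by your starting 1.2 nmol of glucose to get initial uptake.

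Call this provisional until you have assayed collected drops, because the model assumes first-order uptake and has had little testing.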